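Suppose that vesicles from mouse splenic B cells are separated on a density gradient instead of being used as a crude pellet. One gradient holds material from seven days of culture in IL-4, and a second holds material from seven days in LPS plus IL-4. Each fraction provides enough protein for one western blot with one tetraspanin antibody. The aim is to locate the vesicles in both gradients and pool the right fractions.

Start from what produces a band. Approximately,

signal = vesicle protein loaded × marker per unit of vesicle protein × detection efficiency.

A blank lane implies few vesicles only if the other two factors are adequate. The middle factor depends on how the cells were stimulated, and surface expression does not reliably predict it.

After a week in IL-4 alone, CD9 reliably clears the detection threshold at about 10 µg, whereas CD81 and CD63 do not. LPS brings up CD81, and LPS plus IL-4 brings up both. A gradient only redistributes the vesicles, so CD81 could mark a peak in the second gradient while missing the peak in the first. It follows that CD9 should be used for both.

Blot the fractions for CD9 under non-reducing conditions, with matching fractions from cell-free medium to account for serum. Pool those with CD9 above that background and no calnexin, using lysate as the calnexin positive control. The underlying evidence is qualitative and limited, and fractionation divides the signal, so confirm sensitivity on a pilot gradient.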